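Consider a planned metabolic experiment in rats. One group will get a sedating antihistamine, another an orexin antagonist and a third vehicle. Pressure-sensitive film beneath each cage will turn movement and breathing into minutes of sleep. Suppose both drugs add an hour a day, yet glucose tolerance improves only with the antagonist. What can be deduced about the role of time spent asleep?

Most people would first subtract one gain from the other, get zero and dismiss duration. To see what this assumes, write each reading P as true sleep S plus a scoring bias B:

P = S + B.

Subtracting vehicle gives each drug's gain:

ΔP = ΔS + ΔB.

Setting the two measured gains equal gives:

ΔS₁ − ΔS₂ = ΔB₂ − ΔB₁.

The true gains are therefore equal only if the biases are equal, which the film cannot tell you. Such piezoelectric scoring overstates sleep more under high-dose doxepin than under lemborexant in amyloid-model mice. For rats and other drugs, unequal bias is a risk to measure.

Finding B requires an independent value for S, which EEG/EMG supplies. Implant a subset, allow recovery, and record both signals under vehicle and each drug at the planned doses and time, in balanced order with washouts. Calculate B = P − S for each rat and treatment, separately for light and dark phases.

Then estimate S₁ − S₂ from the EEG scores. Accept the match if its confidence interval excludes differences that are substantial relative to ΔS. Otherwise, keep duration among the explanations for the glucose result.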